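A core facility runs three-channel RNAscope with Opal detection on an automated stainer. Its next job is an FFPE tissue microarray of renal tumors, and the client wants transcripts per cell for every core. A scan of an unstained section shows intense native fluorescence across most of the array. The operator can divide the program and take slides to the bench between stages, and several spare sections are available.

**1. Where should the operator interrupt the program to reduce the background?**

The break belongs after hybridization and AMP1–3, before the first HRP reagent. The finished amplification trees tolerate photobleaching, and no enzyme or dye is present yet. She rinses the slides in PBS and gives them 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Thorough rinses in sterile deionized water and wash buffer protect the HRP when the run resumes.

**2. Why not treat the slides before loading or after unloading?**

Treatment before hybridization weakens staining, presumably through alkaline damage to RNA, so cores could be wrongly scored as low expressers. Treatment after detection could destroy the Opal signal.

**3. Can she assume that no spots are lost?**

No, because support for this timing is only qualitative. She should image bleached and unbleached neighboring sections identically, using POLR2A and dapB probes. Background should drop while POLR2A counts hold and dapB stays empty. Lower counts call for a shorter bleach at the same stage.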